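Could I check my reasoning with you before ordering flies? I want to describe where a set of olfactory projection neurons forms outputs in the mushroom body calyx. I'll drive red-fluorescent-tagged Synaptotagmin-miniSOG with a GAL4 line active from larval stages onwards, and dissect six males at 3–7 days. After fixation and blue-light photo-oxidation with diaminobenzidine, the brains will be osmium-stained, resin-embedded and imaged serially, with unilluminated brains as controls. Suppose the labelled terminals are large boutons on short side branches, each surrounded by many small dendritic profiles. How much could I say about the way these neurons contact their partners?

The first consideration is what the control can cancel. Unilluminated brains share the genotype, fixation and staining, so they show which darkening depends on light. They also carry the fusion protein, so any developmental effect of expressing it is present on both sides and would go unnoticed.

Could the label therefore have created the anatomy? Extra Synaptotagmin from larval stages might alter vesicle pools or bouton size, but changing this interpretation would require it to reorganise the terminals and their surrounding dendrites. That is unlikely for a vesicle marker of a kind routinely tolerated by fly neurons. Moreover, large boutons on short collaterals, wrapped in small profiles, are the normal microglomerular arrangement of the calyx. Misrouting would hardly reproduce it by accident. Unlabelled boutons in the same volume offer a convenient comparison if dimensions matter.

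The other consideration is that touching does not establish a synapse, and diaminobenzidine deposit can obscure presynaptic detail. This matters little for the overall arrangement, since the product is concentrated around vesicles inside the bouton and neighbouring profiles should remain visible. It matters more for counts, because heavily stained boutons may conceal some T-bars.

The proposed observation would support describing these neurons as forming en passant or terminal boutons on short calyx collaterals, at the centres of microglomeruli, in an arrangement consistent with divergent output to many partners. Most surrounding profiles are likely to be Kenyon cell claws, although some will belong to other neurons, including the inhibitory APL neuron. Individual contacts can be called synaptic where a T-bar and cleft face the profiles, and polyadic where several profiles share one release site. Partner numbers and identities require tracing, since one cell can contribute several profiles, and synaptic strength is not measured. The plan is sound for this description, and the flies can be ordered.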